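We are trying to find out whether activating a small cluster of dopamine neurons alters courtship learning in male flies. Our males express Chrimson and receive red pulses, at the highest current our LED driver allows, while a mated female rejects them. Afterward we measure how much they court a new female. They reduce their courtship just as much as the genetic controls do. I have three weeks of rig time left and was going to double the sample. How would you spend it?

Spread those males across a wide range of intensities, with genetic controls beside them at each one. Start with 1, 5, 20 and 100 percent of your present irradiance, measured inside the courtship chamber. Activation can alter learning in dim light yet do nothing in bright light, and activation effects can even reverse. Doubling your sample would only sharpen the answer at one dose.

Keep the light within training, and hold frequency, duty cycle and duration constant. Log mean irradiance as peak irradiance times duty cycle. Track walking too, since a male that moves poorly may experience less rejection.

At every intensity, calculate the experimental mean minus the control mean and its confidence interval, adjusting for the multiple comparisons. Use the genotype-by-dose interaction to judge whether the effect changes with intensity. Save the last week for repeating any effective setting in new males, adding a further setting if only an endpoint worked.

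This behavior is documented in few cell types, and your cluster may simply have no effect. Publish the whole series either way.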